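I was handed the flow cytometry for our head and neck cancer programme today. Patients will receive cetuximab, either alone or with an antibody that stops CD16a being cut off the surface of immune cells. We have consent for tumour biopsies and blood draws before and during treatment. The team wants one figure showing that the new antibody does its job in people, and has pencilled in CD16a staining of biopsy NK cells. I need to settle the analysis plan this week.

I'll make blood NK cells the primary readout, calculating 100 × CD16a⁺ NK cells / all NK cells. I need to see cetuximab alone lower this from baseline, and the combination prevent that loss. Biopsies are tempting, but tumour NK cells and macrophages can carry less CD16a even under an effective combination, probably because synthesis and internalisation also set surface levels there. A low biopsy value could make me dismiss a working drug. This pattern rests on limited mouse evidence, so I'll check for the cetuximab-induced loss in our earliest blood samples.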